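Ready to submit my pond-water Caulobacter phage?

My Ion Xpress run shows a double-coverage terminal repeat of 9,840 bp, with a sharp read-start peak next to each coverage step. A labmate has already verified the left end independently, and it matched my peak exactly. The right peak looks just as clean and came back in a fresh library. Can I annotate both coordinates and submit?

Only the left is settled. The right could still lie roughly 75 bp further out, because losing terminal DNA displaces peak and step together, even in fresh libraries. That estimate has slender support, so check directly.

Put an outward-facing primer in the repeat, 150–250 bp from the right peak, and Sanger-sequence virion DNA well past it. The end is the base preceding the untemplated A where signal falls by half. If you submit first, mark that coordinate approximate, mention the possible extension, and call 9,840 bp a likely minimum.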